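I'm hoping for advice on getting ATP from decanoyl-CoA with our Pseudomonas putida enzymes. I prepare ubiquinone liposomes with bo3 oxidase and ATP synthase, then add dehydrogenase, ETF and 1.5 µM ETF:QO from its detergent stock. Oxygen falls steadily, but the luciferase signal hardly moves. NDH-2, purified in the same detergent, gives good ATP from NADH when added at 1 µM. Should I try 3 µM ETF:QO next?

Adding ETF:QO to ready-made vesicles gets electrons flowing but can spoil coupling, so doubling it may make matters worse. ATP synthesis can decline from around 0.5 µM, depending on the preparation, even where NDH-2 is harmless. Proton leak is the likely, though unproven, reason.

Make a new batch with ETF:QO already in it. To 4 mg of cholate-treated liposomes, add 200 µg ATP synthase, 35 µg bo3 oxidase and 120 µg ETF:QO. Incubate cold for 15 minutes, desalt and pellet. Confirm that NADH-driven output is preserved, then retry decanoyl-CoA with and without gramicidin.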